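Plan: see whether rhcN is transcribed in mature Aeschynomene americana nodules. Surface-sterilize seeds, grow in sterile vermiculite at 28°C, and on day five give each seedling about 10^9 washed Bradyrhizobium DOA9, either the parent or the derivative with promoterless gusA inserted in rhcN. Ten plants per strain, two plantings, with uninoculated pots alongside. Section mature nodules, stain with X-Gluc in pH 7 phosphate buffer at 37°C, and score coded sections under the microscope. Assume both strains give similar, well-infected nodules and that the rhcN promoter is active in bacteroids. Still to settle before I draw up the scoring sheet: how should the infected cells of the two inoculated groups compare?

Let's follow a bacteroid carrying the insertion. It sits inside a host cell with its rhcN promoter active, so, with gusA in the sense orientation, it accumulates glucuronidase. Losing RhcN could have disturbed the symbiosis, but we're given similar, well-infected nodules. Its parental counterpart transcribes rhcN too, but has no reporter.

Now we harvest and slice. Within minutes the bacteroid meets air, loses its carbon supply and encounters wound compounds, and then it spends hours at 37°C. Could that erase or create our signal? Transcription may well change, but glucuronidase is stable, so the enzyme made in the nodule remains. To mislead us, fresh synthesis in starved, overheated cells would have to rival that existing pool, which is unlikely. Sectioning actually helps, admitting both X-Gluc and the oxygen that turns its cleavage product into insoluble blue dye.

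Could our bacteroid have lost the insertion during weeks without antibiotic? A single-crossover insertion can excise, but revertants would have to take over most nodules to spoil the comparison. Excision is uncommon, and the mutant has no evident handicap here, so we'd expect an occasional pale nodule at worst.

Could the parental nodules turn blue anyway? Plant glucuronidase activity favours acidic conditions and is largely suppressed in our pH 7 buffer, and bradyrhizobia normally have negligible activity of their own. Sterile culture limits contaminants, and the parental sections directly show us any remaining background.

So we should see blue infected cells in the central tissue of the rhcN::gusA nodules, and no blue in equally well-infected parental cells, which may retain a natural pink or brown tint. The cortex should be essentially unstained, and uninoculated plants should have no nodules. For the sheet, we can record infection, blue staining as absent, weak or strong, and its location. That contrast will support rhcN transcription in the nodules.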